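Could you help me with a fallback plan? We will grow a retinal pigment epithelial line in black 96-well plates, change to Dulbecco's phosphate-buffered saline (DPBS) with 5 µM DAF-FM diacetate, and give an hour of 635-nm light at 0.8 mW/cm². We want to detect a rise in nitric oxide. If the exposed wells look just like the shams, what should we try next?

Start with the hour your cells spend away from their food. A living system on a stripped-down diet may respond according to what it lacks, while the treatment gets the credit or blame. Mouse pups separated from their mothers and weaned early have raised stress hormone on recovery gel, yet stay near normal on moistened chow. The apparent separation effect is possibly malnutrition.

Your saline supplies no fuel, so you could wrongly decide that the light is too weak.

In these cells, the substrate can determine whether a response appears and which way it goes, though the reason is unproven. Expect about 15% more fluorescence than sham with pyruvate, no change without substrate, and about 20% less an hour after exposure with succinate. Fuels are therefore not interchangeable. Before changing the dose, repeat at 37°C with 8 mM sodium pyruvate beside your original buffer, giving each its own foil-covered shams on the same plate.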